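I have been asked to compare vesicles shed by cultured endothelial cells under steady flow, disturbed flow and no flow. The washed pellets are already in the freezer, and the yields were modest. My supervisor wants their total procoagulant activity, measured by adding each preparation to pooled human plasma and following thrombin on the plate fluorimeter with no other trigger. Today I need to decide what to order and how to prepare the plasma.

Each curve arises when vesicles start enough coagulation to overcome the plasma's inhibitors. My quieter cultures may barely overcome tissue factor pathway inhibitor (TFPI), giving late, scattered curves that never return to baseline. I would lose their thrombin potential and overestimate their peaks.

I will omit phospholipid, which hides differences, and corn trypsin inhibitor, which removes contact-driven signal. Neither choice releases that brake, so my essential purchase is inhibitory anti-human TFPI antibody. I will incubate the plasma with it for 15 minutes at 37°C, calibrator plasma included, titrating from 100 µg/mL against my weakest preparation.

Such responsive plasma needs a quiet background. I will order low-contact-activation tubes, Sarstedt Monovette 0.106 M citrate, discard each donor's first tube, and spin twice at 2,000 g for 15 minutes.

The method's support comes from blood-derived vesicles, so I must check it on mine. I want flat 90-minute treated blanks, a flat control from processed cell-free medium, and finished, matching duplicates. Then I can compare peaks, remembering that they say nothing about how flow affects TFPI regulation.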